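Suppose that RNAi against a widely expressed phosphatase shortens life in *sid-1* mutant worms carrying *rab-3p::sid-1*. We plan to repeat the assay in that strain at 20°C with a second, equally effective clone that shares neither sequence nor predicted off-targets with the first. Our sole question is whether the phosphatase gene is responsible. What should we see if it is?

People usually fear that both clones will hit the same bystander gene, but your unrelated sequences make that unlikely.

A lifelong assay using one tissue selector suggests another problem, since selectors can include additional cells as conditions change and so misplace an effect. Antibody aimed at mouse neutrophils can also deplete eosinophils in allergic lungs, probably directly, and neutrophils get the credit.

Your strain may well do something comparable. Transgenes driven by *rab-3* can express in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi, so the shortening could arise in neurons, intestine or both. But that matters only to a claim about location. You are asking which gene is responsible, and both clones act in the same cells, whichever those are. Run them side by side with empty vector as planned, and expect similar shortening if the phosphatase is the cause.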